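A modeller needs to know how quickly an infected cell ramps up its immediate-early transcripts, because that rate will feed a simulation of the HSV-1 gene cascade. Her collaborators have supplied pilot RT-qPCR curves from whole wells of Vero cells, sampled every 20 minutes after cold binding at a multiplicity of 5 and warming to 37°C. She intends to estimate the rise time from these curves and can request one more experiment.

Write each cell's onset as T = E + N, its nuclear entry time plus the subsequent delay. A well reports the average of single-cell curves f(t − T), so scatter in T inflates the apparent rise time. Assuming independence, Var(T) = Var(E) + Var(N). Perfectly synchronized entry leaves Var(N), which appears large.

She should therefore request a rapid shift from cold binding to a sustained 39°C, which narrows onset most, and a multiplicity near 20, which shortens the earliest cells' lead. Some blur remains, and her rates will describe 39°C. Evidence is mainly reporter-based, so she should verify native-gene onset in single cells.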